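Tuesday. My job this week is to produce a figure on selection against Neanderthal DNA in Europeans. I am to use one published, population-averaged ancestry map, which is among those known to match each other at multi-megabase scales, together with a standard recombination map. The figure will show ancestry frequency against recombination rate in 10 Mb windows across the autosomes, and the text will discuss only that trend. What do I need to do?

My first thought is whether one map can carry the argument. I remember that Neanderthal maps of Europeans depend heavily on the program behind them at tens to hundreds of kilobases, and that some correlate negatively with recombination at the very finest scales. A claim about individual genes would need a second program and a comparison at each scale.

But my windows are 10 Mb wide. That is above the several megabases at which these maps agree well, and mine is one of the agreeing maps. Whatever causes the fine-scale discrepancies, swapping in another of them would give me essentially the same broad picture. One is adequate.

So I will average ancestry frequency and recombination rate within each window, plot one against the other, and calculate their correlation. Neighboring windows aren't independent, so the error estimate will come from recalculating with each chromosome left out in turn. Widespread selection against Neanderthal DNA predicts a positive trend, and I will read the plot accordingly. I'm making the figure with the map I was given.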